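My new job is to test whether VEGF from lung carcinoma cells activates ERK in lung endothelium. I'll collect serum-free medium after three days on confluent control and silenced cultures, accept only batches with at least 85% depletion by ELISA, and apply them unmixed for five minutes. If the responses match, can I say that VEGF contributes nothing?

Failed silencing is the obvious worry, but the ELISA cutoff excludes it.

What bothers me is declaring something dispensable from one easy test. If a little activity buys the whole response, losing most of it changes nothing. I recall that impaired plasmid partition proteins can support nearly normal inheritance when encoded beside their binding site, yet fail when encoded on another plasmid, though nobody knows why.

My easy test is undiluted medium. With glioblastoma, it can conceal IL-8 knockdown, probably because residual and redundant ligands saturate the response. I can only suspect that for VEGF, but matching responses wouldn't exclude a contribution.

I'll first dilute control medium from 1:5 to 1:100, or beyond, to see whether there is a plateau. The 1:20 used for glioblastoma may not transfer. Then I'll compare both media at one dilution just below any plateau, and limit my conclusion to that dose.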